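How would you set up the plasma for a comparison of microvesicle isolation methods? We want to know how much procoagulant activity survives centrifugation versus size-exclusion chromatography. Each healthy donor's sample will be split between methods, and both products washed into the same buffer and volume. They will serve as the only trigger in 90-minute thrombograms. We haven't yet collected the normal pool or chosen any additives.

Donor variation needn't trouble you, since each person supplies both preparations. Notice instead that you are measuring losses from an already slight activity, in a reagent that suppresses it further. As an input dwindles under those conditions, the response becomes harder to complete and to reproduce, so the poorer method also gets the poorer measurement.

Your suppressor is the pool's tissue factor pathway inhibitor (TFPI). Low-recovery preparations are the likeliest to leave curves unfinished. Their uncorrected peaks would run high, and excluding them would also flatter the method that loses more.

Leave out phospholipid and corn trypsin inhibitor, but go further and inhibit TFPI, or the weak preparations will remain unreliable. First collect the pool in citrate tubes that cause little contact activation, such as Sarstedt Monovette 0.106 M, to secure a flat blank. Before each run, hold the plasma at 37°C for 15 minutes with inhibitory anti-human TFPI antibodies, including the portion for calibrators. Try 100 µg/mL first, and titrate against blanks and your lowest-yield preparation. Compare peaks once that preparation finishes and the blanks stay flat.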